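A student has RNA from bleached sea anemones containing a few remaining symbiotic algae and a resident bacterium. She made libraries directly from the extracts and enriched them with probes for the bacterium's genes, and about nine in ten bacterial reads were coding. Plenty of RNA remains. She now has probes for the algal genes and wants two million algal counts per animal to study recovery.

1. Will the same libraries serve the algae equally well?

They may not. Multimapping rRNA can survive capture, leaving 20-30% of mapped eukaryotic reads countable, with scarce targets at the bottom.

2. What should she change?

She should poly(A)-select an aliquot before algal capture, expecting roughly 50% coding, and keep total RNA for the bacterium.

3. How deeply should she sequence?

She needs two million / (target-mapped fraction × coding fraction) reads, plus extra for duplicates. Findings differ among laboratories, so she should measure both fractions in her palest anemone first, retaining multimappers to reveal rRNA.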